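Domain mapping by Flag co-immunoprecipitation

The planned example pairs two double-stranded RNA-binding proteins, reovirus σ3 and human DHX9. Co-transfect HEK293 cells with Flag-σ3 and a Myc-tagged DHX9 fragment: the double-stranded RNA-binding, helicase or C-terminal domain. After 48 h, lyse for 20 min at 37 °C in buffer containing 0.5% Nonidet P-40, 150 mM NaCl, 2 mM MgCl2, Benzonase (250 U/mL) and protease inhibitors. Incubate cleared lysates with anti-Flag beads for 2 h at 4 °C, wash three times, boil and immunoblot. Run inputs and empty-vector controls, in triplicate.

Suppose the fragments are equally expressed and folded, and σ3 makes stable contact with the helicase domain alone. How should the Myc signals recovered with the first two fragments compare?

Let's draw two routes by which a Myc fragment could reach the beads. One is protein contact with Flag-σ3, which we have granted to the helicase domain alone. The other is a shared piece of double-stranded RNA, with σ3 on one stretch and a DHX9 fragment on another. In an untreated lysate, that could make the RNA-binding fragment look strongly positive, and the empty-vector control would not expose it.

So we ask whether such a bridge survives this lysis. Benzonase cuts both single- and double-stranded RNA, and we have given it magnesium, 20 minutes at 37 °C and a generous 250 U/mL, with no chelator listed. The 150 mM salt reduces its activity somewhat, but that dose leaves ample margin. It also remains present during the bead incubation, although it works more slowly in the cold.

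Could the proteins shield the RNA? They may protect short footprints, but a bridge needs a continuous duplex carrying both proteins, roughly a few dozen base pairs, with no accessible gap. Individual RNA-binding domains exchange on and off, exposing the RNA during the warm digestion, and these uninfected cells have no replicating virus supplying long duplexes. To rival a stable protein interaction, many protected bridges would have to survive digestion, two hours of binding and three washes. A trace is plausible, but a comparable signal is unlikely. The helicase contact, being stable and between proteins, should persist after the RNA is cut.

We should therefore see a clear Myc band with the helicase fragment and little or none with the double-stranded RNA-binding fragment, which should sit near its empty-vector background, as should the C-terminal fragment. With equal inputs and similar Flag-σ3 recovery, that difference would correctly map the interaction to the helicase domain.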